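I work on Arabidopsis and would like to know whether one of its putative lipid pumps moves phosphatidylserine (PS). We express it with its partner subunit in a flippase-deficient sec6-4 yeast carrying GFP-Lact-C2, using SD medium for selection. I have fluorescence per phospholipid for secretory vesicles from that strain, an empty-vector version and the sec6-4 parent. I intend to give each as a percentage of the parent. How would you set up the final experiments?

Add a sec6-4 cho1Δ strain expressing the same probe, grow it in the same medium, and subtract its vesicle signal from all the others. It cannot make PS, so it shows where zero lies. In SD, that zero can be as high as roughly two-thirds of the parent's signal. Your percentages could then credit the empty-vector strain with plenty of exposed PS when it has almost none, and make a strong rescue look slight.

1. Give all four strains 1 mM ethanolamine, which cho1Δ needs. Rich medium should lower the background, so use it if you can integrate the constructs. Check survival after warming, as fragile mutants may do better in SD.
2. Shift to 37 °C for two hours to accumulate vesicles.
3. Lyse spheroplasts, clear at 13,000g, pellet at 100,000g and float through 15–30% Nycodenz. Include 0.1 M NaCl, which limits nonspecific binding without eliminating the background.
4. Assay every fraction for fluorescence and phospholipid phosphate. Require a phospholipid peak that coincides with Pma1 and is missing from unshifted cells. The assay covers only these low-density vesicles and fails without a clean peak.
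5. Take fluorescence per phospholipid over the peak and its neighbours. For both the plant-pump and empty-vector strains, calculate (strain − cho1Δ) / (parent − cho1Δ).
6. Repeat for each independent preparation and report the uncertainty, which subtraction enlarges. Test the two strains against each other and both controls. Matching cho1Δ means no detectable exposed PS, while overlapping controls mean the assay cannot answer.
7. Measure total vesicle PS before attributing rescue to flipping, because improved supply could also explain it.

The background's size is poorly established and its cause unknown, so remeasure it whenever you change medium. The formula also assumes a linear response and equal background across strains, both unproven. A probe mutated to abolish PS binding is a useful additional negative control.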